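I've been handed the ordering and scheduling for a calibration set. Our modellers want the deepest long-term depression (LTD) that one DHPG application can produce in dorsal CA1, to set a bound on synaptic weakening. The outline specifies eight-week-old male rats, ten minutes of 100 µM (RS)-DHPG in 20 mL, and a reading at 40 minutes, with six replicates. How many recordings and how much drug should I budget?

Before multiplying anything, I notice that the effect of a routine dose is about to become a hard limit. That works only if more drug would do nothing more. A dose can be saturating by one measure and middling by another, so I need the curve for the very response being modelled.

For this one, 100 µM is middling. It nearly saturates receptor assays but gives only about half-maximal LTD in adult rat CA1, and the gap has no established explanation. The dorsal EC50 is about 120 µM, higher than the ventral 70 µM. I'd be giving the modellers around 20% depression when the tissue can manage over 50%, and their model would forbid weakening that really occurs. Those sizes rest on little evidence, so we should locate our own plateau.

The budget must therefore cover 1 mM, where I expect the largest LTD, and 3 mM to check it. With vehicle, 10, 30, 100 and 300 µM, that makes seven conditions in separate slices, or 42 recordings. Each 1 mM bath takes 3.7 mg and each 3 mM bath 11 mg, so six series need about 100 mg, dissolved freshly in saline with the pH checked. Four more slices at 3 mM with mGlu1 and mGlu5 antagonists will test selectivity and use another 44 mg.

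I'll book 46 recordings and order 175 mg, and release the fitted maximum only if it is well constrained and the top two doses agree.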